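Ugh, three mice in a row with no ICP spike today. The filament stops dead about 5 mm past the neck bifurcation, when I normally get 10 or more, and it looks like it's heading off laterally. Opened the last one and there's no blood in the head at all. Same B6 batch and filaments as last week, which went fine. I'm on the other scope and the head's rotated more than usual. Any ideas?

You're almost certainly going into the pterygopalatine artery. It branches laterally off the ICA before the skull, which fits the stop at 5 mm and the absence of blood. The extra head rotation has probably lined you up with it.

- Put the head back as it was last week, straight, with the neck slightly extended over a small gauze roll. Check by eye, since the other scope may be changing your hand angle too.
- Follow the ICA up until you can see the fork, and watch the tip take the medial branch.
- If it goes lateral, withdraw to just below the fork, pull the ECA stump gently caudally and laterally to straighten the path, and advance with any curve in the filament pointing medially.

You'll know you're in when it glides past 5 mm toward your usual depth. A silver marker dot at 5 and 10 mm makes that easy to see. Don't push against an early stop, because you can tear the vessel in the neck.

If it keeps going astray, temporarily clip or loop the pterygopalatine at its origin, or go back to your usual scope. If you see it take the correct branch and still stick, it's probably catching at the skull base, so ease off the traction and adjust neck extension. Try the position on today's cadaver before using another mouse.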